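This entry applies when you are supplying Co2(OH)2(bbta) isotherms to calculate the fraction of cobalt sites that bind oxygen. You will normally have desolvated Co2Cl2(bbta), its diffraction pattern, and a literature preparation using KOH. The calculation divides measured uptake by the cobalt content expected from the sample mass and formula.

1. Replace KOH with 1 M aqueous ammonia. Strong base can generate significant Co(OH)2, whose mass makes site occupancy appear too low.
2. Soak the solid for about 24 hours at room temperature, allowing 1 mL per mg. Excess ammonia replenishes hydroxide while keeping it dilute.
3. Filter and soak twice more in fresh solution, because renewal removes released chloride.
4. Wash thoroughly with water to remove leftover base.
5. Before calculating occupancy, verify purity by diffraction and elemental analysis, since laboratories have had mixed outcomes.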